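A hasty reader would say that the fly protein Dachsous sends a relayed signal. Expressed locally in larvae otherwise lacking it, it slightly reorients distant cells. But similar shifts, still unexplained, appear without Fat, the partner it needs for signalling. An intervention can have effects that survive the loss of its supposed function, and omitting it altogether cannot expose them.

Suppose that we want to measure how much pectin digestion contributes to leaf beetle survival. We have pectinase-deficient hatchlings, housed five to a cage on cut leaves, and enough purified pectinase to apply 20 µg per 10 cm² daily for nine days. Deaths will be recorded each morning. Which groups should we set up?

Painting on enzyme corresponds to expressing Dachsous, and larvae given vehicle to the plain mutants. That pair alone would assign every extra survivor to digestion and overestimate its contribution. We need an equivalent of the flies without Fat, in which the protein arrives but cannot work.

The cases share only this logic. In the beetles, even a trace of inactive protein improves survival, probably because it can be digested without opening cell walls. Alongside vehicle and active enzyme, therefore, feed boiled enzyme and serum albumin at the same mass, in the same wetting agent. Verify that boiling abolished activity, and expect both controls to give partial rescue. Albumin shows what ordinary protein provides, and only the active enzyme's advantage over boiled counts as catalytic.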